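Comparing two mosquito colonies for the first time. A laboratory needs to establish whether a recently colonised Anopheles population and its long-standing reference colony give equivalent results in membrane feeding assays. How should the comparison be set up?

Feed both colonies side by side on the same infectious blood, with at least duplicate cups, on three or more independent occasions. Define equivalence beforehand, for example prevalence within 15 percentage points, and use the variation in those first feeds to decide how many more are needed.

Match larval density, diet, adult age and starvation, randomise feeders and shelves, and dissect about 30 fed females per cup blind. Record feeding rate and survival too. New colonies often take membranes poorly, so start with twice as many females and feed both colonies in darkness. Match their lighting before and after the meal too, since darkness around the feed can itself raise falciparum oocyst counts, at least in coluzzii.

Include a lower gametocyte dose, since saturation hides differences, and a partially blocking antibody if the assay will measure inhibition. Analyse with mixed models allowing for feed and cup, and claim equivalence only if the confidence interval lies within the margin.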